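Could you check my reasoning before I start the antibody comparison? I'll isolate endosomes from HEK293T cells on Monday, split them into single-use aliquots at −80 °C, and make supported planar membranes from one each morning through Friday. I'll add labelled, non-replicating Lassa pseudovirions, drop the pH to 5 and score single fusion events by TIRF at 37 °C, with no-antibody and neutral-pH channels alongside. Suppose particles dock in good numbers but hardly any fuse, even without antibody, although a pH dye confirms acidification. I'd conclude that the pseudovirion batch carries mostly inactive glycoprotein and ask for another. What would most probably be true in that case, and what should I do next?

Docking without fusion could be a fault in either partner, and none of your controls separates them. The dye rules out failed acidification, and the no-antibody channel rules out neutralization. Docking says little about competence, since particles can stick through attachment factors or nonspecifically.

A pH of 5 at 37 °C is reasonable for Lassa glycoprotein when LAMP1 is available, and HEK293T endosomes should supply it. Heavy labelling can impair particles, and poorly cleaved glycoprotein is possible, but nothing you describe particularly suggests either.

What stands out is that every membrane comes from frozen endosomes. Single-use aliquots avoid repeated thawing, but they all still undergo one freeze. Ice and concentrated solutes can rupture and aggregate vesicles, release luminal proteases, and let membranes reseal with altered sidedness. Your assay needs the luminal face, with functional LAMP1 and suitable lipids, presented to the virus in a fluid bilayer. Thawed material could coat the support and capture particles while offering few sites that permit fusion. Since even the first preparation would be frozen, the failure would look consistent all week, just as a bad virus batch would.

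My leading suspect would therefore be endosomes that lost fusion competence in storage. I can't be sure of the mechanism, and I rate this as more likely than inactive glycoprotein without considering it established.

On Monday, keep some endosomes unfrozen, make membranes that day, and compare them with a frozen and thawed portion of the same isolation, using the same labelled particles. Also check those particles for reporter transduction on permissive cells. If only the fresh membranes support fusion, schedule the antibody comparison around fresh isolations. Request another pseudovirion batch only if transduction is poor too, because good transduction with failure on both membranes would point back to the membrane preparation or assay.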